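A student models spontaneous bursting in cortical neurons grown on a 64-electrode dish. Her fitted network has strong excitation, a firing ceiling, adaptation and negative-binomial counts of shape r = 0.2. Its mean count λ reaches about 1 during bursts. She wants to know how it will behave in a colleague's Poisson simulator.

**What should happen if she keeps her parameters?**

Bursts should remain common but lengthen. At the ceiling, large counts add little, while runs of zeros apparently end bursts. Poisson sampling makes those runs rarer.

**Would refitting under Poisson help?**

Probably not. Expect very few bursts, because the refitted couplings seem unable to sustain them.

**How can she preserve the original behaviour?**

She should sample Poisson(gλ), drawing g independently from Gamma(shape r, scale 1/r) per electrode and bin. Evidence for the predicted changes is only qualitative, so she should simulate both samplers.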